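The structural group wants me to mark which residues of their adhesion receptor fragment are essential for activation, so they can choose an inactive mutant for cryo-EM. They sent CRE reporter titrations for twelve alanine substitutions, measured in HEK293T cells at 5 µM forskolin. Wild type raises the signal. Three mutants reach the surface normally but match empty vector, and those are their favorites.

Before I color any residues, I have to know whether those three are really off. Suppose wild type drives Gs strongly and Gi somewhat. A substitution that merely weakens Gs could leave the two tied at every DNA dose, and we would spend months imaging an active protein.

So wild type and the three candidates need titrating across forskolin backgrounds. I'll begin with 0, 5 and 50 µM, checked against a dose-response, and calculate construct luminescence over vector luminescence with DNA amount, cells and treatment matched. A tied mutant may stimulate without forskolin and suppress with plenty.

The stronger test is breaking the tie at submaximal forskolin. Pertussis toxin should release any Gs signal masked by Gi/o. Gαs/olf knockout cells, run beside their parent line, should expose remaining inhibition. Their forskolin response may collapse, in which case I'll restore it with receptor-uncoupled, C-terminally truncated Gαs. Both manipulations need constitutive Gs and Gi reference receptors.

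I'll recommend only mutants that stay flat throughout and in G-protein dissociation BRET, noting that Gq and G12/13 remain untested.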